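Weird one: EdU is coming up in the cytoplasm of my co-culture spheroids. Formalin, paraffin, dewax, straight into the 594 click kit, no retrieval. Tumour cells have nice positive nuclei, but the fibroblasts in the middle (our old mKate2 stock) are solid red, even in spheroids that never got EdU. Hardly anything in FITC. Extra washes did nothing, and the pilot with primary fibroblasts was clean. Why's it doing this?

The likeliest cause is mKate2 that is still fluorescing. It can survive formalin, paraffin embedding and dewaxing, and its spectra are so close to those of your 594 dye that the same filters collect both. That would explain solid cytoplasmic red without EdU and the clean primary fibroblasts. The protein is fixed in place, so washing won't help. Autofluorescence from the spheroid core would usually show in FITC too, and sticking of the dye azide is a less likely alternative.

To check, dewax and rehydrate a section, mount it with DAPI alone and image at your usual settings, ideally beside one from the primary fibroblast pilot. If only the mKate2 fibroblasts are red without any click reagents, you have your answer.

For the next run, these are the options in the order I'd try them:

1. Switch to a 488 azide, since your FITC channel is clean. You can use fresh sections from the same blocks and the same click chemistry, with the matching kit or about 2 to 5 µM standalone azide. A 647 azide is also possible, but mKate2 has a long emission tail, so check for bleed-through first.
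2. If you need to use up the 594 kit, try citrate retrieval at pH 6 and 95 to 100°C for 20 minutes before the click reaction. Heat may reduce the mKate2 signal without removing it, so rely on this only if a no-EdU section goes dark.
3. If the untreated section is dark, suspect the azide instead. A reaction without copper will show whether it is sticking. Reduce the azide two- to fourfold, and block and wash with 3% BSA.

Changing colour has a bonus, because the surviving red identifies your fibroblasts and lets you score proliferation in each population separately. Don't count fibroblast EdU from the current images, though, as untargeted mKate2 also enters the nucleus and will inflate the count. A nuclear mask won't exclude it, and a higher threshold can't separate signals of similar brightness.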